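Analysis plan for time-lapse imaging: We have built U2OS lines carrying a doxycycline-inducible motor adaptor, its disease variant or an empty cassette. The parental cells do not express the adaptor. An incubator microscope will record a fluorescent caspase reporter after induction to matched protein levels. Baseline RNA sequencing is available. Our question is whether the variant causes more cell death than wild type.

We will first check for expressed, functionally overlapping paralogs, because their activity could make induced wild type lethal and conceal a difference. If one is abundant, all three lines will receive control or paralog siRNA before induction. We will verify depletion and the health of empty-cassette cells.

At a preset time, each surviving fraction will be divided by that of the empty cassette under the same siRNA. We will test the line-by-siRNA interaction across independent runs. Masking is only a hypothesis here, but death persisting solely with the variant would support toxic gain of function.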